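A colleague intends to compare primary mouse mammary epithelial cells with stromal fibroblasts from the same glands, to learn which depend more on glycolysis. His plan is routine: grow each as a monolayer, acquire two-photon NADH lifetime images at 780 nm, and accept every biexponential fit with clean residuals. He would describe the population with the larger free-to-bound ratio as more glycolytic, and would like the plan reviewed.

A lifetime fit sorts light by decay speed, whichever molecule emitted it, so clean residuals cannot certify the slow component as bound NADH. In neonatal human keratinocyte monolayers, mean lifetime gains about half between 725 and 810 nm, while dermal fibroblasts show no clear gain. Keratin is thought to contribute, though this is unconfirmed. Whether mammary epithelium behaves likewise is open, but it contains keratin that the fibroblasts lack.

He should put both populations in one buffer and revisit the same fields at 725, 750, 780 and 810 nm, holding power and pulse width constant and gathering similar counts. A final 725 nm exposure tests for photodamage.

An upward trend in the epithelium alone signals trouble without revealing which molecule is responsible. Trends in both, or a plateau near 1.5 ns, settle nothing, and he should presume interference. Consistently short values support his ordinary analysis at 725–750 nm.

With interference, he should try one pre-rise wavelength within 720–750 nm and emission near 470 nm, an adjustment not yet validated in cells. He should label his ratios apparent and measure oxygen use and lactate release before calling either population more glycolytic.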